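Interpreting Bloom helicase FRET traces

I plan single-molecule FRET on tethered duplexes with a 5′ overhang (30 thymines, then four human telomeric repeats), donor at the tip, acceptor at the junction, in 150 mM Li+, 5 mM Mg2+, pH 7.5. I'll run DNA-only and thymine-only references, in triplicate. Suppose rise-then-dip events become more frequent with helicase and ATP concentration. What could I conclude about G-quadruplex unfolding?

Suppose the events were assigned to quadruplex unfolding and that assignment proved wrong, despite steady DNA-only traces and a distinct thymine-only pattern. The unchecked step would be whether a quadruplex existed beforehand. Telomeric quartets are stabilised by K+ or Na+ in their central channel, whereas Li+ supports them so poorly that it is the usual nonfolding control. Magnesium at 5 mM compacts single strands but does not replace the channel ion. Most molecules would need to be folded for the intended reading, and here most are likely to be unfolded. The references could miss this, because a G-rich strand differs from poly-thymine in stacking, compaction and protein binding even without quartets.

The thymine spacer is a much smaller concern. Flanking bases can modestly destabilise a quadruplex, but four telomeric repeats fold readily beside thymine tails in K+. The spacer would not explain a lack of folding, although it does put the dyes far enough apart to make folding hard to see.

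The events also have a ready alternative source. BLM moves 3′ to 5′, and an enzyme held near the junction can reel in a 5′ tail, bringing the donor towards the acceptor and then releasing it. That gives a rise and a dip, more often with more enzyme and ATP, without any quadruplex.

The result would therefore support ATP-dependent BLM activity, most likely reeling and release of a largely unfolded overhang, and would establish nothing about quadruplex unfolding. The experiment should be repeated in roughly 100 to 150 mM K+, with folding confirmed by circular dichroism and a construct whose dyes flank the repeats. Li+ and a G-substituted sequence in K+ then serve as negative controls. A pause or FRET step specific to the folded substrate would be evidence of unfolding.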